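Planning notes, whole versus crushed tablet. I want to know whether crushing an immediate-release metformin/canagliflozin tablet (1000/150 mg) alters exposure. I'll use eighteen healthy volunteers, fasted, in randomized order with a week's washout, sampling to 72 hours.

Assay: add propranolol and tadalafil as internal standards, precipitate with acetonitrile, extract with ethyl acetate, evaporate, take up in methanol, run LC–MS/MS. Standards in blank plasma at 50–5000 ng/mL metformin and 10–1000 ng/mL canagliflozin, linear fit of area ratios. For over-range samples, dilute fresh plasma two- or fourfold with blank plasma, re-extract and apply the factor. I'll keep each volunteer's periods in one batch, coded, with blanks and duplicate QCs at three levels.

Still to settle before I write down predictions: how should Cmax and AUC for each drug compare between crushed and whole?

An immediate-release tablet has no release-controlling structure to destroy, so crushing only skips a short disintegration step. Metformin is very soluble, and its absorption is limited by intestinal uptake. Canagliflozin is poorly soluble and may start dissolving sooner, but crushing a tablet does little to the size of the drug particles themselves. With the full dose swallowed, the amount absorbed should barely change.

Could the dilution step distort the comparison? I expect peaks of roughly 1500–2500 ng/mL for metformin, within range, and roughly 1000–2000 ng/mL for canagliflozin, so some canagliflozin samples will need diluting. Two- or fourfold brings them well onto the curve, and blank plasma keeps the matrix like that of the standards. One extra pipetting step adds perhaps a few percent error, which is small beside ordinary within-person variation in Cmax. Peak samples from both periods will be diluted in much the same way and run together, so any consistent bias will largely cancel. It won't change the prediction.

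I therefore expect crushed/whole AUC ratios close to 1.0 for both drugs. Cmax should also be similar, at most modestly higher after crushing, with canagliflozin the likelier to rise and the peaks possibly arriving a little earlier. Crushing should leave exposure to both drugs essentially unchanged.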